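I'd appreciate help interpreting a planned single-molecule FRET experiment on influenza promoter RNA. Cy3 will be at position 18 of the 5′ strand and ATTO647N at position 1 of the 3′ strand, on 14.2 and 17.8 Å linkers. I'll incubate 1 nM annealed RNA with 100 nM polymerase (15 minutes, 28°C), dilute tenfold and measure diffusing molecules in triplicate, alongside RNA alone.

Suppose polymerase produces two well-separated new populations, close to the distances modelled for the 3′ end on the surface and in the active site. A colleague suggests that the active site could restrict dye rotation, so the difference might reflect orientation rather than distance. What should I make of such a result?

Your colleague is right that transfer depends on orientation as well as distance, so the question is how large that effect could be here.

Orientation enters through κ², which is taken as 2/3 for freely rotating dyes, and the inferred distance depends only on its sixth root. Both of your dyes are on flexible linkers of about 14 to 18 Å, and only the acceptor travels with the 3′ end into the active site. The donor sits at the far end of the promoter and should have much the same freedom in both states. Even if the acceptor were completely immobilised, a freely rotating donor would keep κ² between 1/3 and 4/3. That corresponds to a distance error of at most about 12%, or roughly 7 Å at a separation of 60 Å. Partial stacking of Cy3 on the RNA would widen these limits somewhat, but very large errors require both dyes to be held in particular orientations.

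An error of that size matters if you want a precise distance, and at its extreme it could move a peak noticeably. To explain your whole result, however, the 3′ end would have to stay in one place while the dye switched between two long-lived orientations, each persisting through a roughly millisecond transit. Those orientations would also have to happen to reproduce the two distances you modelled independently. That is a far less likely explanation than movement of the RNA. Moreover, if the dye were restricted because it had entered the active site, that would itself mean the 3′ end had moved.

I would interpret the result as good evidence for two polymerase-bound conformations, consistent with the 3′ end lying on the surface in one and in the active site in the other. Report the distances as approximate, and keep that assignment.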